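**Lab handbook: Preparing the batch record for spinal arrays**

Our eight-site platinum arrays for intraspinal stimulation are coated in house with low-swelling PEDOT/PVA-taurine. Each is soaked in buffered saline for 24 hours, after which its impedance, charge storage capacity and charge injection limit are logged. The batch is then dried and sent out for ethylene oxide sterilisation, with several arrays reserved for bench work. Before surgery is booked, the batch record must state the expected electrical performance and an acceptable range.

Take the recorded injection limit from sterilised, rehydrated arrays. Processing is likely to reduce it, so the fabrication log can overstate safe charge.

1. Aerate the bench arrays and repeat the 24-hour soak, so that incomplete hydration does not distort the comparison.
2. Apply charge-balanced biphasic pulses at the logged phase width. Do this even if storage capacity is unchanged, because that reading can miss the loss.
3. Find the current at which the final cathodic voltage, less the access voltage, equals −0.6 V against Ag/AgCl. The subtraction removes the resistive drop.
4. Calculate current × phase width ÷ geometric area, and set the expected value and range from array averages. These represent what the surgeon receives.
5. Divide each average by its earlier value, because existing evidence is too slight to supply a standard correction. Include dried-only controls to separate the effects of drying and gas.
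6. Judge agarose insertion tests against the new baseline, so that insertion is not blamed for processing losses.
7. Recheck polarisation after implantation at the working pulse width, since saline cannot establish tissue limits.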